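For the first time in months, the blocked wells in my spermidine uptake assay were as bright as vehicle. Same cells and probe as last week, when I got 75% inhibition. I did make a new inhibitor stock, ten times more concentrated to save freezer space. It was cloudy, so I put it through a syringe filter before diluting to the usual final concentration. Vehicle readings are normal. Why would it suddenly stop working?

You almost certainly filtered out the inhibitor. The cloudiness suggests that the tenfold stock exceeded its solubility, so the filter removed the undissolved compound and your wells received much less than intended. Binding to the membrane may have removed more. Normal vehicle readings suggest that the cells and probe are fine.

Remake the stock from powder at the old concentration in the original solvent. Make sure it is completely clear, using brief sonication or warming to 37 °C if the compound tolerates it, and skip the filter. Check that it also stays clear when diluted into warm medium. Don't compensate by adding more of the filtered stock, since its concentration is unknown.

To confirm, run vehicle, the fresh stock and the filtered stock in triplicate on one plate, with matched solvent concentrations. Include an old aliquot if any remains. A return to about 75% inhibition with the fresh stock settles it, and you can discard the filtered batch and repeat the affected run.

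If the fresh stock also fails, check the powder lot, salt form and dilution arithmetic. If you use DMSO, open a new anhydrous bottle, because absorbed water can sharply reduce solubility.

To save freezer space, store small single-use aliquots at the proven concentration in tightly capped PCR tubes, and check for crystals after thawing.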